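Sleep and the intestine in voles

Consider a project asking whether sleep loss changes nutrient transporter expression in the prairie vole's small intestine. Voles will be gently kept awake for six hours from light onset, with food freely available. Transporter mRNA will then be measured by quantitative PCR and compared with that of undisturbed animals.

This comparison may confuse sleep with nutrition. Mice treated this way can become about 5% lighter than usual without eating much more, though laboratories differ and some see intake more than double. Whether voles follow either pattern needs checking, so first compare their food consumption and weight with baseline days and controls.

If they eat extra, equalize intake or withhold food from both groups. If they become lighter, equal intake is insufficient. The first remedy to try, although unproven, is an additional sleeping group fasted to a matching loss. Retain the simple design when both measures hold steady.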